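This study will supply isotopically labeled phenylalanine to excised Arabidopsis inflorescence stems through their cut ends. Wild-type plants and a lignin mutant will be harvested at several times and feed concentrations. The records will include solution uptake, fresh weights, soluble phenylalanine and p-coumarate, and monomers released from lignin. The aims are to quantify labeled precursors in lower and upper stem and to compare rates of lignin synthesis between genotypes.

Stem positions will be analyzed separately. Free label above the basal 2 cm is expected to be roughly 20–30 times lower despite uniform endogenous pools, probably through basal capture and consumption. Because support for that figure is narrow, rinsed consecutive 2 cm segments will be piloted for each genotype, dose and duration.

Upper-stem calibration will be centered at 5% of the basal labeled concentration, extend about twentyfold either way, and be revised against pilot extracts. Unlabeled phenylalanine standards will cover tens of nmol/g.

Uptake rate × time × feed concentration will be reported solely as a ceiling. Unrecovered label will be listed as untraced, since assigning it to upper free pools would greatly inflate them.

Flux will be determined in pools of about ten basal segments, avoiding dilution by poorly labeled tissue. It will equal the slope of labeled monomers against time × (total lignin/released monomers). Pool sizes and enrichment, labeled/(labeled + unlabeled), will accompany each estimate. Because feeding appears to accelerate lignification, doses will be compared before any rate is described as native.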